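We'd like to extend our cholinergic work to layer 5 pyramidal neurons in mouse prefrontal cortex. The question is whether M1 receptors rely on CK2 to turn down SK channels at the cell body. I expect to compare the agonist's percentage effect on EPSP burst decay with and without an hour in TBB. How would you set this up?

CK2 inhibitors slow EPSP decay before any agonist arrives, and percentages hide that. This is established in juvenile rat hippocampus at room temperature, where TBB can remove the visible EPSP response although somatic SK inhibition persists. Other labs' findings are mixed, so compare raw cortical decay in TBB and vehicle.

For your cell-body question, voltage-clamp tail currents through baseline, agonist and 100 nM apamin. Compute (agonist − apamin)/(baseline − apamin), and base your answer on whether TBB brings this closer to 1 than vehicle does.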